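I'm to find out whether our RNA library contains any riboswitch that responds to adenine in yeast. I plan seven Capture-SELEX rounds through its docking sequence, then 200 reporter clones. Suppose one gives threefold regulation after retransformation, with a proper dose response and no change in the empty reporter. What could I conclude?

I'd be judging a library by what survives a sequence-dependent filter, which makes me pause. Such filters hide members. With capture, aptamers that fold their docking sequence inward are washed out, and they can include the strongest regulator. Anyone hunting that regulator should run a column arm and comb its late pools.

But my question is whether any switch exists. Losing candidates can mislead me about absence or about the maximum, and it can't make a verified switch false. Others may well wash away without changing the answer.

I'll run capture alone, eluting for five minutes with about 100 µM ligand. Given that result, I'll report that the library yields a working adenine switch.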